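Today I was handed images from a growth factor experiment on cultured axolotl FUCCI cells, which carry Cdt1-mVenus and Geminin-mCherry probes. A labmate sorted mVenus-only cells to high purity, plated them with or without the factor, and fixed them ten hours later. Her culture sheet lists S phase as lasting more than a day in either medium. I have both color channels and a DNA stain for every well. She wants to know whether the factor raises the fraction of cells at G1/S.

Can I take two colors to mean G1/S? In freely cycling cells I could not, because this reporter becomes double-positive again at G2/M and stays so through mitosis. There I would need EdU for longer than G2 plus M, ending at fixation, and would call unlabeled double-positive cells G1/S and labeled ones G2/M. Results on that second window vary by lab, so anyone scoring such cultures should check it with full-cycle movies.

These cells, though, started in G0/G1 and had only ten hours. With S phase taking over a day, they cannot have reached G2. Ordinary scoring is right, and repeating the experiment with EdU would gain me nothing.

I will scan for condensed chromatin as always, then score mVenus-only nuclei as G0/G1, double-positive nuclei as G1/S and mCherry-only nuclei as S/G2. Dark nuclei stay unassigned. For each well I will divide the double-positive count by all nuclei, then compare treated wells with controls. I will report that as the G1/S fraction at ten hours.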